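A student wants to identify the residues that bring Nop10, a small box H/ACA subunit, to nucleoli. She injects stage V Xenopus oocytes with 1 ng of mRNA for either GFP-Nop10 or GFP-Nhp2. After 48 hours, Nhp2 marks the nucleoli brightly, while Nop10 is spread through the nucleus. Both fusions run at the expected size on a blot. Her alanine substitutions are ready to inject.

**1. How does this pattern arise?**

The oocyte assembled its nucleoli long before the injection, so fluorescence reports only whether new protein can join them. Nop10 belongs to the early-assembling core of its complex. Its places are probably held by endogenous copies that seldom leave, whereas Nhp2 may swap in more easily. A true resident can therefore look absent while its partner accumulates. This explanation has not been tested directly.

**2. Should she inject the substitutions, or raise the dose?**

She should do neither yet. Loss of targeting cannot be scored when the wild type shows none, and extra mRNA is unlikely to free occupied sites.

**3. What should she do next?**

She should inject 100–500 pg of the same wild-type mRNA into one-cell embryos, with fibrillarin as a positive control, and image after gastrulation. Dividing cells keep making new complexes. In unwashed nuclei, she should divide nucleolar by nucleoplasmic intensity after subtracting background, and proceed only if the ratio clearly exceeds one. Embryos work for dyskerin, but for Nop10 her pilot must decide.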